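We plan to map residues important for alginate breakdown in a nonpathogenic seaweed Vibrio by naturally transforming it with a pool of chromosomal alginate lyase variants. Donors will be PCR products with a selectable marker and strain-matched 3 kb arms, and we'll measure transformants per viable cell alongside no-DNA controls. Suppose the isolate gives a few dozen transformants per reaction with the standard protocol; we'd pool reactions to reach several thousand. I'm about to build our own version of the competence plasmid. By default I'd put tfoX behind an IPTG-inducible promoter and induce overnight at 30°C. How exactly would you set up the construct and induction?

At a few dozen colonies per reaction, several thousand transformants means roughly a hundred reactions, so it is worth building for efficiency now. Your matched 3 kb arms make poor homology an unlikely limit, and the no-DNA controls will reveal spontaneous resistance. Weak competence or donor degradation is more plausible.

TfoX supplies only part of the competence program. In well-characterized vibrios, full expression of DNA uptake genes such as comEA and comEC also needs QstR, which depends on both TfoX and quorum signalling. If that signalling is weak in your isolate, more TfoX will accomplish little. I am guessing that this is your bottleneck, but adding qstR during construction costs little.

Pushing induction harder also carries a trap. Competence regulators can reduce viability, so transformants per viable cell can rise because the denominator has fallen, with no gain in library size. Absolute yield is what matters here. Induction stress is less worrying for the later comparison of lyase variants, since they share a host and will be assayed after outgrowth without IPTG.

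I would therefore clone the isolate's own tfoX and qstR as one operon, each with a ribosome-binding site, behind Ptac on a mobilizable RSF1010-type plasmid carrying lacIq and a marker different from the donor's. As starting conditions, grow overnight in rich marine medium with plasmid selection and 100 µM IPTG, keeping 30°C provided the isolate grows well there. Dilute about 1:100 into 350 µL of artificial seawater with IPTG, add a few hundred nanograms of donor, and leave static for about five hours. Recover in rich medium for one to two hours before plating, keeping that time fixed so that extra divisions do not masquerade as extra transformants.

The main risk with tfoX alone is locking in an avoidably low yield. Build the two-gene version, and compare it once with your standard protocol by colonies per reaction before deciding how many reactions to pool.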